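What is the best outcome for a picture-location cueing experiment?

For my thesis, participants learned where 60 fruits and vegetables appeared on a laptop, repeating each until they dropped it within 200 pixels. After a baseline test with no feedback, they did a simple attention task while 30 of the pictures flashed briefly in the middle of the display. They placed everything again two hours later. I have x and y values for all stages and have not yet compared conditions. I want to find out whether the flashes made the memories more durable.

Use the distance from each item's baseline placement to its delayed placement as your primary outcome, and keep distance from the studied location as a secondary one.

People trained to a 200-pixel standard tend to retain their own near misses. Your flashes supply no correction, so whatever they preserve probably includes the miss. Suppose someone puts the carrot 150 pixels to the right of its true spot and later places it 80 pixels higher. Error rises only from 150 to 170. Most of the movement vanishes, and neither a change score nor a baseline covariate restores it, because direction has already been thrown away.

1. Exclude items whose baseline error exceeds that participant's mean by more than two standard deviations, since a guess makes a useless anchor. Then match flashed and unflashed items on baseline error.

2. Label the studied point s, the baseline point 1 and the delayed point 2. Work out drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Record their priority now.

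3. Combine the conditions and ask whether most participants have lower mean drift than mean error. If they do not, the offsets may just be noisy responses, so switch to error before going further.

4. Take unflashed minus flashed mean drift for each participant and run a one-sample test against zero. A result above zero points to stabilization.

5. Look at the role of wild guesses by fitting a two-dimensional Gaussian on the reference point together with a flat density of 1/screen area. Combine participants if the trials are too few. Treat placements more probably from the Gaussian as remembered, and compare the conditions' rates under both reference points.

Put both outcomes in the thesis, because a durable memory may be inaccurate. Persistent offsets are well supported, but drift's advantage in detecting cueing is less certain, and you can examine it by directly comparing your two effect sizes.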